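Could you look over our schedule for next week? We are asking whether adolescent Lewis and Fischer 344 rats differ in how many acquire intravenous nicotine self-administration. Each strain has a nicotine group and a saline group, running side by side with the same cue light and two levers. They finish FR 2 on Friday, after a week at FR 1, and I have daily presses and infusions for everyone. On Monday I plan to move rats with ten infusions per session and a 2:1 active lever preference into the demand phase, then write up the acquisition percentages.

Add one group to Monday's list: rats taking substantial nicotine without preferring the active lever. Pressing both levers may earn enough while infusions are cheap, and a preference can emerge as the ratio rises. Removing these rats would penalize whichever strain discriminates later.

1. Replace ten infusions with each strain's saline limit, mean + t × SD/√n, where n counts controls and t is the 95% confidence value with n − 1 degrees of freedom. Rats can earn many infusions without any drug.
2. From session three, score intake above that limit and the 2:1 preference on rolling three-session averages.
3. On Friday, exclude catheter failures. Advance every rat that passes intake, whatever its preference.
4. Choose an escalation scoring window now. Count rats first reaching 2:1 there as late acquirers and keep their demand data. Don't retest intake, which falls with price.
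5. Count low-intake rats and those that never discriminate as non-acquirers.

Report percentages after FR 1, after FR 2, and with late acquirers. Evidence for this approach is limited, so also compare demand with and without them.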